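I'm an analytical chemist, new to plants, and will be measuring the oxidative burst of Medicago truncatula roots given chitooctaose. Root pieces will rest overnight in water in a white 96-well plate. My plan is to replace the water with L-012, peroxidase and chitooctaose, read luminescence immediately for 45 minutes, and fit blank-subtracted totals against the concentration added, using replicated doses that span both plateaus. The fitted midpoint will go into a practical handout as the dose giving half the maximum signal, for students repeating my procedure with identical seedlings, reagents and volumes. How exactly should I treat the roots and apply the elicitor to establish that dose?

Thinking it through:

The first thing I wonder is whether the light could come from something besides elicitation. Cutting and handling provoke oxidant production, but the overnight rest lets the wound response subside, and roots given the same mixture without elicitor account for the liquid change and background chemistry.

Conversely, a real response could be partly hidden. Roots scavenge peroxide, and their chitinases can shorten chitooctaose, although replacing the water removes much of the enzyme released overnight. Adsorption could also lower the free concentration, and the detection chemistry need not be linear. These would matter if you were claiming a receptor affinity. Your handout only claims that a given added dose produces half the maximal signal in this procedure, and the students will reproduce the same losses. Covering both plateaus anchors that fit, so I am fairly confident your plan is sound.

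For the roots, use seedlings of one age, cut equal lengths of roughly half a centimetre from the same root zone with a sharp blade, and distribute them randomly, with the same number per well. Rest them covered in 200 microlitres of water overnight, in the dark at room temperature. Prepare a fully dissolved chitooctaose stock and dilute it in roughly threefold steps into a common detection mixture. Around 20 micromolar L-012 and 10 micrograms per millilitre horseradish peroxidase are reasonable starting values. Allow about eight wells per dose, including zero, with each well receiving only one dose.

Gently remove the water without touching or drying the roots, add 100 microlitres of mixture with a multichannel pipette, and read immediately, about once a minute, since the burst starts within minutes. Subtract the mean total of the zero-dose root wells and fit a four-parameter logistic against log concentration, pooling a few independent runs.

Go ahead as planned, and report the midpoint as the added concentration giving half the maximal 45-minute integrated signal.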